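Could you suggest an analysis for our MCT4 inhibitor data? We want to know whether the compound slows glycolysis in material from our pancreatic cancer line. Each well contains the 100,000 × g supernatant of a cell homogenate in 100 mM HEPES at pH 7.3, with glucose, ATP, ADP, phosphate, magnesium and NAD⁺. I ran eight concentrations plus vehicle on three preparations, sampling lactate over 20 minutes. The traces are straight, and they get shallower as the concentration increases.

Your wells contain a high-speed supernatant, so no plasma membrane separates the enzymes from the solution you sample. Lactate is available to your assay as soon as it is made, and the slopes are production rates.

With intact cells I would be more cautious. There, partial transporter inhibition can cause a dip in output that fades as lactate accumulates inside, while a small fall in cytoplasmic pH can imitate an export limit. That calls for permeability and intracellular pH measurements. Your reaction has no export step, and the buffer sets the pH around the enzymes, so an ordinary dose-response analysis is right.

Fit a slope to each trace and divide it by the vehicle slope from the same preparation. Plot relative rate against log concentration, fit an IC50 if your range defines one, and report the spread across preparations. Include the usual lactate standards containing compound to exclude assay interference.

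Report the outcome as inhibition of glycolysis in extract, independent of transport. Responses of living cells differ between labs, so check those separately before extending the claim.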